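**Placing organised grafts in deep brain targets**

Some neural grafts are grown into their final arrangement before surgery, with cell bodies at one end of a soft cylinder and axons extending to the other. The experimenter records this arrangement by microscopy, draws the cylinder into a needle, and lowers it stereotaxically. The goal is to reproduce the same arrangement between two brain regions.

Such a graft needs protection during both entry and release. Withdrawal over a stationary plunger provides only the second. During entry, even a 420 µm bore can admit tissue that packs the graft's contents together.

A breakaway sheath excludes this tissue. Select thin tubing that just clears the needle, allowing a handhold above the skull and space for retraction. Weld one end shut with a bag sealer, leave 0.5 mm of seal, and cut through it three times longitudinally. In a gel phantom, it should remain closed while advancing and tear when gently pulled.

Fit the sterile sheath after loading and insert through opened dura. At the target, fix the needle and raise the sheath to break it. Finally, remove both while an independent arm steadies the plunger.

Sheathing adds around 150 µm to the track diameter, and experience is confined to limited rat work. Verify each setup by imaging internal graft structure in thick, cleared slabs taken immediately after surgery. Axons that arrive intact may still degenerate later.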